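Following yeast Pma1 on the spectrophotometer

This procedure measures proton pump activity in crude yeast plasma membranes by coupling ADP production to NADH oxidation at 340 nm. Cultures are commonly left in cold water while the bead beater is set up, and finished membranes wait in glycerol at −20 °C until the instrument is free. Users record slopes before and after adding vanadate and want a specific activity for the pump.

1. Skip the water hold, because glucose starvation costs roughly 80% of Pma1 activity.
2. Book the instrument for preparation day. Frozen storage costs about half, even with glycerol, and both losses together can leave nothing detectable. These estimates are thinly supported, so compare fresh and thawed portions yourself.
3. Run separate uninhibited, 400 µM vanadate and 40 µM oligomycin cuvettes, because the vanadate response can be entirely oligomycin-sensitive background.
4. Subtract the oligomycin-sensitive rate from the vanadate-sensitive rate to obtain Pma1 activity. Oligomycin-resistant transporter variants invalidate this correction.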